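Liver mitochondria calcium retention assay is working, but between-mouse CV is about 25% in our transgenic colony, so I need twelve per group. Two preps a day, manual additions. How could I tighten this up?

My best bet is that much of that 25% comes from the prep and the day. Split one liver into two independent preps and run each in triplicate, on two or three days. Scatter within triplicates points to the assay, disagreement between preps points to isolation, and agreement throughout points to the mice.

1. Standardise isolation. Fix the homogeniser strokes and time on ice, finish with an EGTA-free wash, and set a respiratory control cutoff in advance.
2. Tighten normalisation. Wash out BSA, measure protein in triplicate, and gently resuspend before every aliquot.
3. Use smaller pulses. If opening takes five additions, one pulse is 20% of the result, so aim for twelve to twenty, timed and from one calcium stock.
4. Run one control and one transgenic daily, alternating order, and include day as a block in the analysis.
5. Match sex, age, feeding state and time of death, using littermates where possible.

If the variation really is between mice, genotype stored tissue from each for Nnt. Transgenic colonies, even those listed as C57BL/6J, can retain 6N or other ancestry and segregate the 6J deletion, which makes liver mitochondria more prone to permeability transition. If it is segregating, match or breed for one genotype.

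Reaching a CV of 18% would give similar power with about seven per group.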